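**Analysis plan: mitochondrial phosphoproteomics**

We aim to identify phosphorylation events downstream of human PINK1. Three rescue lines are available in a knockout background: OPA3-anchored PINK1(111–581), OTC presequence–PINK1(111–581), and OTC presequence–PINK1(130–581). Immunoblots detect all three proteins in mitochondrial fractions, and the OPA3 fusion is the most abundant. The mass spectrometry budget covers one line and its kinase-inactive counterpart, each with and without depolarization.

**Line selection.** We provisionally select OTC–PINK1(111–581). It alone combines delivery through the TOM complex with the complete predicted helix that starts at Ile111 and packs against the C-terminal extension. Choosing by abundance could leave us comparing two inactive lines. Anchored PINK1 can accumulate without detectably phosphorylating ubiquitin or Parkin, even after depolarization, despite reports of Parkin recruitment. The shorter OTC fusion lacks most of the helix and should also fail.

**Qualification.** All candidates, wild type and D384A will receive vehicle or 10 µM CCCP for three hours at controlled expression. OPA1 cleavage will confirm depolarization. Mitochondrial PINK1, phospho-Ser228 PINK1 and phospho-Ser65 ubiquitin will each be calculated as follows:

Relative signal = (signal ÷ mitochondrial loading control) ÷ (the same ratio in depolarized wild type).

**Decision.** A line will proceed only if its phospho-ubiquitin reproducibly exceeds D384A background. Candidate sites must respond to CCCP more strongly in that line than in its inactive counterpart.

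**Uncertainty.** Evidence on anchoring is limited and differs among laboratories, so the analyst must inspect our OPA3 lanes before excluding that line.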